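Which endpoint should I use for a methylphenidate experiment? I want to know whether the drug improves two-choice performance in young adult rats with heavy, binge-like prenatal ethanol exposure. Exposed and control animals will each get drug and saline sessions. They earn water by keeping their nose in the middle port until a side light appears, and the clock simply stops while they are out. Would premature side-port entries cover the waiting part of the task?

Most people count just those entries, and here that would miss the exposure effect you hope to treat. In at least one rat strain tested this way, exposed animals back out and return before the cue about a third to a half more often than controls on holds longer than 4 s. Their premature entries do not clearly increase.

Go to the raw timestamps and discard correction trials after errors. Count every pre-cue exit that ends in a return with no reward-port visit, then divide by the remaining trials for each rat and condition. Score entries per trial too, using the same outlier rule. Choose any hold-length split before looking, and test the exposure-by-drug interaction for each measure, accounting for rat, litter and sex.

Label the returns "hold breaks." Nobody has established that they are impulsive acts, and a stimulant might change them by altering general movement. Make hold breaks and premature entries separate main endpoints, and report the drug's effect on both, whichever way it goes.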